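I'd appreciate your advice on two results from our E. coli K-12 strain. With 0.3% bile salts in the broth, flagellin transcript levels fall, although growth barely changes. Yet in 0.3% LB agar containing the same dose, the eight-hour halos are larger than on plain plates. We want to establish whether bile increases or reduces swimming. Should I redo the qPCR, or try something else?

Both results could be right. Bile salts can weaken 0.3% agar at doses as low as 0.1%, so even poorer swimmers might make larger halos. Transcripts alone cannot settle the direction either.

Start with the most direct test. Record cells grown and maintained in broth with or without bile, and compare the proportion moving and their path length per second.

Next, gently wash mid-log cells from both cultures, transfer them immediately to identical bile-free swim plates and take early readings. This avoids unequal gels, although recovery after washing could hide a real response.

Softening is documented only qualitatively, so measure it yourself. Prepare bile agar at 3.0, 3.5, 4.0 and 4.5 g per litre, and compare timed bead sinking against your uninoculated control at assay temperature. Match by firmness, never by halo size. Because pores may still differ, run neighbouring concentrations with and without bile too, then plot expansion rate against firmness. If the bile curve lies lower and microscopy agrees, the softer gel was probably masking reduced swimming.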